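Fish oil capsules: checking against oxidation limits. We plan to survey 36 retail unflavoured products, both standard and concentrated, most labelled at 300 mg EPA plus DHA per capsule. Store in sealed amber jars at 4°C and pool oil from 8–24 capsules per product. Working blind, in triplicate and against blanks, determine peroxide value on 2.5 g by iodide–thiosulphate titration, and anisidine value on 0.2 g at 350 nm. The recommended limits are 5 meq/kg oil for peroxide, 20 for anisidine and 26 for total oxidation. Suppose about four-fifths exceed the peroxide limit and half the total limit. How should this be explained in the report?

Concentrated oils contain more oxidisable omega-3 per gram, so they might form more peroxide under the same conditions. However, the limits are themselves defined on the oil, so a concentrate above 5 meq/kg really does exceed the recommendation. Moreover, 300 mg of EPA plus DHA is typical of standard oil in a 1 g capsule. If most capsules are about that size, concentrates are a minority and could not account for roughly 29 failures among 36 products. Showing the two classes separately would make this clear.

Oxidation during testing is another possibility, but it would have to add several meq/kg to otherwise good oils. Sealed, cold, dark storage with prompt analysis after pooling makes that unlikely. The titration is also adequately sensitive, since 2.5 g at the limit consumes 1.25 mL of 0.01 M thiosulphate, well above a normal blank.

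The two failure rates are compatible. Total oxidation is twice the peroxide value plus the anisidine value, so an oil with values of 7 and 10 fails on peroxide but passes overall at 24.

The report should state that oxidation beyond recommended limits was common in the sampled products, with about four-fifths exceeding the peroxide limit and half the total limit. It should give each product's values, including anisidine, and flag borderline cases. Oxidation per gram of EPA plus DHA can be supplementary, but does not alter compliance. The survey does not establish whether oxidation arose during manufacture, encapsulation or retail storage, or whether it harms consumers.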